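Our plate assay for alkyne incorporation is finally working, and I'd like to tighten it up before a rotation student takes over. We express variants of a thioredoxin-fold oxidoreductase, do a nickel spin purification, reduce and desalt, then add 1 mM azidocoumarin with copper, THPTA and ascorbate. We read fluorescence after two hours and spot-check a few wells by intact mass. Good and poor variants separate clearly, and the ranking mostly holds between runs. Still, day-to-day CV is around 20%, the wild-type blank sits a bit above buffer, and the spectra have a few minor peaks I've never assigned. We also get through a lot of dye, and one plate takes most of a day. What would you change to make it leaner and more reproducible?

I'd cut the dye to about 50 micromolar and cap the cysteines before the click. With a fluorogenic dye, a few equivalents over protein are usually enough. Your reduction step also exposes a reactive active-site thiol, which can bind copper and reduce aryl azides. With millimolar azidocoumarin, such a thiol can also form a covalent sulfenamide (protein-S-NH-dye) within an hour, without copper or alkyne. That could contribute to both the blank and the extra peaks.

Unless you need active enzyme afterward, do the reduction and capping on the nickel resin. Reduce with 1 mM TCEP, wash, treat with 10 mM iodoacetamide for 30 minutes in the dark, then wash and elute. Keep the desalt, because imidazole competes for copper. Also try omitting both reduction and capping, since protein with its cysteines already in disulfides may need neither.

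Start with 5 to 10 micromolar protein in phosphate at pH 7.4, 0.25 mM copper sulfate premixed with 1.25 mM THPTA, and 1 mM aminoguanidine. Add freshly dissolved ascorbate last, to 2.5 mM, and seal the plate. Run one kinetic plate at 25, 50, 100 and 200 micromolar dye, then choose the lowest concentration that reaches a plateau within 30 to 60 minutes.

For the CV, measure protein after desalting and normalize to it, since spin recovery varies. Use master mixes, single-use dye aliquots and fixed reader gain, and express triplicates relative to a frozen reference protein on every plate. If that reference holds steady while fresh preps wander, look at expression and purification. A 96-well filter plate and desalting plate should save the most time.

Before the handover, run wild type with and without capping, copper and dye, and check the masses. Steps of 16 Da suggest oxidation, about 62 suggests copper, and a gain of the dye's mass minus 28 suggests the sulfenamide. Look 32 below the parent too, for a sulfur-loss peak that can accompany it. If these last two come from the thiol, capping should remove both, while adding 57 per cysteine. If a small blank persists, just subtract it. Finally, run a few good and poor variants through both protocols to confirm the ranking and give the student expected values.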